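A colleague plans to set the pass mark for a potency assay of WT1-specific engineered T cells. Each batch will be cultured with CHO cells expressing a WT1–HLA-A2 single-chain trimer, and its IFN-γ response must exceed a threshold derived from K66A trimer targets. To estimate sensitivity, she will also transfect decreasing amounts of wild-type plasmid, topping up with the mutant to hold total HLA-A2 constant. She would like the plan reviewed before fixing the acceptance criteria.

The pass mark depends on the mutant being silent, and nothing in the plan establishes that. K66A stops many HLA-A2-restricted receptors from responding, but a hepatitis B-specific line is still activated by it in this very format. If the WT1 receptor behaves similarly, the threshold will contain real antigen response and good batches could fail.

Unless she already knows that K66A silences this receptor, she should begin with V152E. It silences the hepatitis B line and an unrelated Gag-specific receptor. Nothing is established beyond those two, so it needs qualifying as follows.

1. Make V152E in the WT1 trimer, using mature heavy-chain numbering. Testing it with a peptide the cells ignore would prove nothing.
2. Transiently transfect separate cultures with mutant and wild type, stain total surface HLA-A2, and match the levels. Otherwise a poorly expressed agonist might pass as a negative.
3. Incubate with the engineered T cells for three hours, and read CD107a and TNF as well as IFN-γ. Require activation by wild type and a mutant response resembling that to untransfected CHO cells. Should the mutant still stimulate, screen other helix substitutions.
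4. Verify that the silence holds in the stable clones intended for routine testing.

The top-up scheme needs changing too, because a trimer that is silent alone need not be inert. A nonstimulatory V152E trimer boosts the hepatitis B line's response to a little agonist on the same cell. This coagonism requires CD8 binding to the nonstimulatory complex, and it could make her batches look more sensitive. Switching to the CD8-binding mutant D227K/T228A is no solution for the cognate control, since that trimer activates the same line when plenty of nonstimulatory HLA-A2 is present.

I recommend dropping the mutant as neutral filler and fixing the threshold only after a control has passed all four steps.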